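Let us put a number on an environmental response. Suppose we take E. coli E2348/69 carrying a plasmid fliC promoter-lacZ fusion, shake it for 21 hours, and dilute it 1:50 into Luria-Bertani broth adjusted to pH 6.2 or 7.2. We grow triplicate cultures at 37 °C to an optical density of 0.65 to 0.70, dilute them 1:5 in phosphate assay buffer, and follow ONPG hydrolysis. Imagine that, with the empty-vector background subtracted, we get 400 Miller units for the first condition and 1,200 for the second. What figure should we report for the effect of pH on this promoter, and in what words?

We start with 1,200 divided by 400, which is three. Background is already subtracted, and Miller units account for cell density, so we only need to ask whether something besides expression could produce that ratio.

Could the medium's pH alter the enzyme assay? We dilute weakly buffered broth fivefold into phosphate buffer, normally about 100 mM, so both reactions should run at almost the same pH. Any remaining difference is far too small to triple the signal.

Could enzyme from the overnight culture matter? Growing from a 1:50 dilution to this density takes roughly three to four doublings, leaving about a tenth of the inoculum's activity per unit of biomass. Both cultures inherit the same amount, so it would somewhat compress the ratio and could not create it.

Does the pH stay where we set it? LB drifts as cells metabolize, plausibly by a few tenths of a unit by this stage. That is unlikely to erase a full unit of separation, but it means we should describe these as starting values and note the pH at harvest.

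We can report a threefold effect: “In E2348/69 grown at 37 °C to an OD600 of 0.65 to 0.70, background-corrected fliC promoter-lacZ activity was threefold higher in LB initially adjusted to pH 7.2 than in LB adjusted to pH 6.2 (1,200 versus 400 Miller units).” Equivalently, activity was about 67% lower in the more acidic medium.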